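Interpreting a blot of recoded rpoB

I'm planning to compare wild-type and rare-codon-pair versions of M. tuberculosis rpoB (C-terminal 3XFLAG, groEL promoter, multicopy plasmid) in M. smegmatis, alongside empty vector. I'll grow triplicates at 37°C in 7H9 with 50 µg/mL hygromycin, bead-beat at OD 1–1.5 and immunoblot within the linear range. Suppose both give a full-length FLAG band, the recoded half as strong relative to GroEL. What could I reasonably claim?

You could claim that the recoded gene yields about half as much full-length tagged RpoB at steady state as the wild-type gene in M. smegmatis under these conditions, provided the triplicates agree reasonably well.

The comparison is well matched. Both constructs encode the same protein with the same tag, so transfer and antibody recognition should be equivalent. The empty vector establishes that the band comes from your insert, GroEL corrects for loading, and working in the linear range makes a twofold difference in signal meaningful.

One might wonder whether the expression system itself produces abnormal protein, since hygromycin acts on ribosomes and the gene is present in many copies. To explain your result, though, it would have to affect the two constructs differently. Both strains receive the same dose and carry the same resistance enzyme, which inactivates the drug by phosphorylation, and both grow to the same harvest density. They also share the replicon and promoter. The product you are measuring is full length in each, so nothing in the result suggests aberrant translation. The recoded sequence is the reasonable explanation for the difference.

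The blot measures accumulated protein, which reflects transcription, mRNA survival, translation and protein turnover together. Synonymous changes can influence several of these, so word the claim in terms of recoding and abundance. It does not mean that ribosomes translate rare pairs at half the speed.

Calculate FLAG/GroEL for each culture, scale the values to the wild-type mean, and show all three points per construct with their spread. A suitable sentence would be: "Recoding rpoB with rare codon pairs reduced steady-state full-length RpoB-3XFLAG to approximately 50% of the wild-type level when expressed from a multicopy plasmid in M. smegmatis."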